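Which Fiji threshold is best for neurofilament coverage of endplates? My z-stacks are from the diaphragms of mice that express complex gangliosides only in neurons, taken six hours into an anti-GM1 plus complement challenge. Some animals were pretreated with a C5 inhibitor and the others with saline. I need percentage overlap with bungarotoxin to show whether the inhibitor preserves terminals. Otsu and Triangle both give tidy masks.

Neither threshold answers your question, because both accept stained debris. At your time point, an injured terminal's neurofilament may have crumbled without leaving the endplate, so overlap can stay high.

Hide the group labels, select at least 100 endplates per animal in the bungarotoxin channel, and scroll through each stack. Record whether the neurofilament forms continuous branches, forms separate fragments or is missing. Only the first counts as preserved. Your main result for each mouse is continuous terminals divided by all endplates examined, times 100. Keep overlap as a secondary measure.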